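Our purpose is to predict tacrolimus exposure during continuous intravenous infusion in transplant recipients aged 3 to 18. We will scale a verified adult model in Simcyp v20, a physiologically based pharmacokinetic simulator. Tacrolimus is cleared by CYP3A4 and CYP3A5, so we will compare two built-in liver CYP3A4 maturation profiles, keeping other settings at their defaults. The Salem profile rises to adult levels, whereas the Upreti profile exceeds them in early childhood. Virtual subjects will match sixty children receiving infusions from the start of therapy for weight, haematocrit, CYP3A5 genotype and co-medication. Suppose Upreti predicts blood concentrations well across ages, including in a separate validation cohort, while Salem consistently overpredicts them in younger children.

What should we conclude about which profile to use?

Tacrolimus concentration in blood during an infusion reflects the dose rate, clearance and, early on, distribution volume. As steady state approaches, it tends towards rate divided by clearance. Salem's overprediction therefore suggests too little clearance in younger children, which Upreti's higher enzyme abundance would correct.

With oral dosing, that agreement could conceal errors in absorption or intestinal metabolism. Intravenous delivery bypasses absorption and first-pass loss, and sampling children infused from the start of therapy removes carry-over from oral doses. Distribution volume could affect the first samples, but its influence fades as infusion continues, and an error large enough to matter should show up as poor predictions.

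Red cell binding is another possibility, since tacrolimus resides mostly in erythrocytes and a low haematocrit raises its clearance from whole blood. Haematocrit is matched, however, as are weight, CYP3A5 genotype and interacting medication. Imbalances in these factors are consequently unlikely to have produced the age pattern. Chance agreement is also improbable, because only two fixed profiles are being compared and the better one succeeds in a separate cohort.

There remains the question of whether Upreti is right for the right reason. Hepatic clearance of this low-extraction drug depends roughly on the product of unbound fraction, liver mass and combined CYP3A activity per gram. Extra CYP3A4 could compensate for a default that understates liver size or CYP3A5 activity in young children, and concentrations alone cannot separate those explanations. That would matter for a claim about enzyme maturation, or for transferring the profile to another drug. The stated purpose, however, concerns the same drug, route and age range that were validated. Any compensation would carry over to those patients, giving the same total clearance and hence the same exposure.

Upreti is the profile to use, and confidence in that choice is high. The work can go ahead as planned for predicting tacrolimus exposure during continuous intravenous infusion in transplant recipients aged 3 to 18.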